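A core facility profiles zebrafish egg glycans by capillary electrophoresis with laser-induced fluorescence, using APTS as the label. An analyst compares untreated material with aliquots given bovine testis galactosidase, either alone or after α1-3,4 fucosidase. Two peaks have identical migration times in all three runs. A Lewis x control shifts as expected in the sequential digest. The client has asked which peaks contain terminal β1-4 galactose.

Most people would first mark both peaks negative.

1. Why is that unsafe? Zebrafish glycans can carry a β1-4 galactose cap on another galactose. It resists the bovine enzyme and protects the antenna's fucose, so migration stays unchanged on any instrument.
2. What does the control prove? It shows only that the enzymes work on uncapped antennae.
3. What should the analyst do? Report "resistant, unresolved," look for surplus antenna hexoses by MS/MS, and establish linkage using authentic standards or a β1-4-specific galactosidase verified on a known capped glycan.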